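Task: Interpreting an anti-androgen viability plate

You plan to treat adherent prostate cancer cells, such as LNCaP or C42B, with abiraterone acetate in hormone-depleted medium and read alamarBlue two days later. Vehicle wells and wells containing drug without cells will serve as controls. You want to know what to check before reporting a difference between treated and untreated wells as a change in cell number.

Watch for: Fluorescence that increases with dose. At 10–20 µM, abiraterone acetate does this in androgen-deprived monolayers of both lines, as does enzalutamide in LNCaP. DNA and ATP meanwhile show no change or a small decline, so the increase is not proliferation.

False reassurance: The abiraterone acetate blank stays clean, which excludes only direct reduction of the dye. Cells can also look normal while their signal is raised.

First look: Compare the readings with the wells under a microscope. Be suspicious of stronger signal from sparser or equally full wells.

Deciding test: Take alamarBlue readings from vehicle and maximum-dose wells, then lyse them for PicoGreen. Scale each readout so that vehicle equals one, and divide fluorescence by DNA. A value over one signals excess fluorescence. Confirm by counting, as DNA's accuracy against counts hasn't been pinned down here. Test other lines, exposure times or complete serum separately, because the effect may or may not extend to them.

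Action: Retain alamarBlue where the readouts move together. Where the value repeatedly increases with drug, report DNA, cross-checked with CellTiter-Glo or counts.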